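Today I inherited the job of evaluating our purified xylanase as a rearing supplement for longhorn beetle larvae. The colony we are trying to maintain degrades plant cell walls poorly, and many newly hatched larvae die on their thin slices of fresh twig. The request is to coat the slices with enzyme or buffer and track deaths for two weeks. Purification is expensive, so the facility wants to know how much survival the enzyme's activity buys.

Ordinarily I would subtract survival on buffer from survival on enzyme, but that difference includes the enzyme's worth as a meal. Twigs contain little protein, and much of it sits behind walls these larvae cannot easily breach. Whatever I put on the surface is available at once. Working out its share of total twig protein would falsely reassure me, and a cheap protein might deliver part of the benefit.

I therefore need buffer, active xylanase, boiled xylanase and ovalbumin, with the three proteins at equal mass. A fifth group will get xylan breakdown products, in case those are nourishing. All five get an identical wetting agent.

Next, I must budget for the boiled and ovalbumin groups being intermediate. I am borrowing that expectation from one leaf beetle on one plant, where the nutritional explanation was only inferred, so I will run a pilot. Until then, guesses of 20% survival on buffer and 70% on enzyme put them at 45%.

For two survival proportions, the group size is n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², at 80% power and two-sided α = 0.05. Telling 45% from 70% needs about 58 larvae. If the controls sit at 35% or 55%, the narrower gap needs roughly 140 or 160. Sharing containers multiplies this by 1 + (m−1)ρ, so m = 3 larvae with an assumed correlation of ρ = 0.1 adds a fifth.

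Before starting, I will make sure that the boiled material has no activity and that the untreated enzyme works in the coating and inside fed larvae.

I will analyse deaths with a Cox model allowing for container. Active versus boiled tells the facility what activity buys, and ovalbumin versus buffer tells it what ordinary protein buys. If boiled outdoes ovalbumin, I will test for surviving activity or impurities. If protein helps and the breakdown products do not, I will suspect that xylanase works by releasing cell contents.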